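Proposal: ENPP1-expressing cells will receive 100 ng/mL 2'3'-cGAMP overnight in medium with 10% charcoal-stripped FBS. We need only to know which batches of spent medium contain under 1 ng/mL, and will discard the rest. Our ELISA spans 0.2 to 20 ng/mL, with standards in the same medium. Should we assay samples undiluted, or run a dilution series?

Review: Undiluted medium might raise concern about interference, but your standards share its composition. Skipping dilution does resemble a risky bet, that a treated material still does what the untreated one did, when treatments can have unintended losses. Stripped FBS can, without known explanation, lack ordinary serum's ability to hydrolyze cGAMP. Most of a dose then outlasts the night unless cells provide active ENPP1, and samples prepared for heavy loss run off the curve.

That could happen in a batch whose cells express poorly. But you are asking about a threshold, and anything above 20 ng/mL has plainly failed it. An exact value would change no decision. Assay undiluted, keep the batches below 1 ng/mL, and discard the others.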